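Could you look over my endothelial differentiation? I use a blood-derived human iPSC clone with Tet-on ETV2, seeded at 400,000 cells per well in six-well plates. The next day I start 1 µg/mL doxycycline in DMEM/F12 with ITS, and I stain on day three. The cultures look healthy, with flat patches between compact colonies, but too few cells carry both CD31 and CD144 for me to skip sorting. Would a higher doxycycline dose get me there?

Leave the dose alone for now and take out the ITS. It supplies insulin, which lowers purity when ETV2 is the only driver. Use plain DMEM/F12 with no serum or growth factors. Do not replace the ITS with standard B-27 or move to Advanced DMEM/F12, because both bring insulin back, and the latter can leave you with only around a third double-positive.

You also need about five times as many starting cells, since numbers decline in unsupplemented medium. Put 2 million single cells in each Matrigel-coated well in mTeSR with 10 µM Y-27632. They should be almost confluent after 24 hours. Rinse off the mTeSR, add the plain medium with your usual 1 µg/mL doxycycline, feed daily, and collect with Accutase after 72 hours.

Your compact colonies are probably unconverted cells, and you should now see cobblestones across the well. Look for over 95% CD31+CD144+ cells, and accept a harvest smaller than your input. Your clone may behave differently from the few already characterized, so check 1, 2 and 3 million per well on three separate occasions.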